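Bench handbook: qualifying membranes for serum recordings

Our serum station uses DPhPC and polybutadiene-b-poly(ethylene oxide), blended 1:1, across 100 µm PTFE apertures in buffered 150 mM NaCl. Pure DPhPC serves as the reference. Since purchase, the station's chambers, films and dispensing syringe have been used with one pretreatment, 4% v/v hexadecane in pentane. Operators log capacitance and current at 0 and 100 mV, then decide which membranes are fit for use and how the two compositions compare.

A shared pretreatment can distort this comparison when it contains silicone oil, which is reported to make the blend leak while leaving pure lipid sealed. This station has only ever used hexadecane, which suits both. Follow the standard procedure and compare the readings directly.

1. Assemble a clean, dry chamber and inspect its film. Dirt or a damaged aperture can spoil the seal of either composition.
2. Place a drop of the usual pretreatment on the aperture and leave it for about two minutes. The pentane evaporates, and the remaining hexadecane supports the membrane's edge.
3. Add buffer, followed by the blend at 5 mg/mL in pentane, or the DPhPC stock for a reference. Draw the buffer below the aperture and bring it back up, so that the surface layers meet across the opening.
4. Let the membrane rest for five to ten minutes, because readings taken while it settles may be unrepresentative.
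5. Confirm that capacitance is in the normal range for the aperture and composition. A plug of oil also passes little current and could otherwise be mistaken for an excellent seal.
6. Record steady currents before introducing pores, and compute G = [I(100 mV) − I(0)]/(100 mV). Subtracting the zero-voltage reading removes the current offset. Picoamperes divided by millivolts give nanosiemens.
7. Accept membranes below roughly 0.1 nS, a working guideline that keeps leakage small beside typical pore currents. Log and remake any that fail, and inspect the film and its mounting if failures persist.
8. Compare several independent membranes of each composition, since individual seals vary. A consistent difference can be reported as a difference between these membranes under the station's conditions.
9. Introduce pores and measure their conductance before adding serum. The blend can favor a smaller form of a pore that has several oligomeric sizes, so the reference value may not carry over.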